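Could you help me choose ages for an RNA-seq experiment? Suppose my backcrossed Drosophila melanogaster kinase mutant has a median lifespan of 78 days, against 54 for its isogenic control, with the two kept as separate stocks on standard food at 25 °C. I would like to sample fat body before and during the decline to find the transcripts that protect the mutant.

Screen both stocks for Nora virus by RT-qPCR first, using flies older than three weeks. Your control looks short-lived, and an infected control can fake mutant longevity despite backcrossing, so you could end up sequencing sickness. Nora is the likely culprit, though unproven.

If either stock is positive, bleach embryos of both (3% bleach, 3 minutes, two 1-minute distilled water rinses). With a 54-day control, try that even if both are negative. Retest and repeat the lifespans. Choose sampling ages from the new curves only if the gap survives.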